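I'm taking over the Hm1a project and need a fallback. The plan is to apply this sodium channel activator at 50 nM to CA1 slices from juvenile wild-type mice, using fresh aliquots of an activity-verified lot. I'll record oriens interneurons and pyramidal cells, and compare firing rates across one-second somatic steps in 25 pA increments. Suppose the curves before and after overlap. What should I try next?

Dead peptide would be everyone's first guess, but fresh aliquots from a verified lot make that unlikely. I'm more struck by how all my measurements enter the system at one place, close to where its output is generated. Varying the size of such an input does little to explore the stages before it. Summing output over a long interval can also bury a small change that would decide a borderline event.

My steps probably bypass the dendritic amplification of synaptic input. Overlapping curves are quite compatible with an Hm1a response in this preparation, so dropping the project would be premature. Raising the dose would invite effects on other channels while leaving the weakness of the assay in place.

I'll stay at 50 nM and switch to synaptic drive poised at about 50% firing, where a few millivolts can convert a failure. I'll keep cells near −60 mV using at most 50 pA, leave out blockers, and set Schaffer collateral stimulation so that ten pulses at 1 Hz give four to six spikes. That setting must stay fixed when the drug goes on, because the change in probability is my outcome. I'll follow the fiber volley and field EPSP slope in case the input changes, and measure drift in vehicle. Even with flat step curves and functioning inhibition, I expect more shocks to evoke spikes in pyramidal cells as well as oriens interneurons.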